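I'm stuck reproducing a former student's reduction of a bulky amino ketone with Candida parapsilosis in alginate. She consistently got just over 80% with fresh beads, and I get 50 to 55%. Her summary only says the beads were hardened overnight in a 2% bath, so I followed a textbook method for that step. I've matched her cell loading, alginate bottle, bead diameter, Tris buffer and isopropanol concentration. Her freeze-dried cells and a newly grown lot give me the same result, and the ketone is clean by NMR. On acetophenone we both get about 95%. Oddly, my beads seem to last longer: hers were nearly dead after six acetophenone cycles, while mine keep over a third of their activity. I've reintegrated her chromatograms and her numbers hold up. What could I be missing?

My best bet is that her bath was zinc chloride and yours is calcium chloride. With this yeast, fresh zinc beads can take sluggish ketones further but fade sooner on reuse, while acetophenone at 95% hides rate differences. Zinc may support the zinc-dependent reductase or change gel permeability.

1. Check her orders for zinc salts. Barium or strontium would also change permeability and durability, but fit less well.
2. Less likely, she used weaker calcium. At 2%, the chloride gives 136 mM as dihydrate and 180 mM anhydrous, and the lactate much less.

Split one slurry between chilled 2% w/v zinc chloride and both calcium chloride forms. Cure for 12 hours, adding a one-hour calcium cure, and wash three times with 50 mM Tris at pH 7.5. Compare early amino ketone rates, 24-hour conversion and ee against free cells. If all match, check reaction pH and extract the beads after basifying, since alginate can retain amines.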